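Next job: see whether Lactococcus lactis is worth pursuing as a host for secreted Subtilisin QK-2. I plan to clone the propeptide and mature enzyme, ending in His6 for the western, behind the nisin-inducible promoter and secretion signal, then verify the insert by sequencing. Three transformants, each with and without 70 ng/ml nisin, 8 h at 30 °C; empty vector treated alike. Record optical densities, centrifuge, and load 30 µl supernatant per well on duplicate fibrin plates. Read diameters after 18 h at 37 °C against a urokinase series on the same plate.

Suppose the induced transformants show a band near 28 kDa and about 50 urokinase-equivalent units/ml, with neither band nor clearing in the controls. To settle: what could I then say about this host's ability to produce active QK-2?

Let's start with what reaches the plate. At 50 units/ml, each 30 µl well holds 1.5 urokinase-equivalent units, with 18 hours to act. Mature QK-2 should run near 28 kDa, while retaining the propeptide would add roughly 8 kDa. So we have a band of the processed size alongside fibrin clearing. Host proteases, lactic acid and nisin are all represented in the induced empty-vector control, which clears nothing.

Could the His6 tag mislead us? It adds about 0.8 kDa, or 3% of the mass, at the opposite end of the chain from the secretion signal and propeptide. It might reduce yield or activity somewhat, or be clipped off so that the western undercounts the enzyme. But even a severalfold penalty would leave our conclusion intact, because we already see activity, and six histidines won't create a fibrinolytic enzyme.

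Does anything run out? In ordinary batch medium, the cells double roughly hourly and can exhaust their sugar or acidify to inhibitory levels within our eight hours. Production may therefore level off before harvest, and low pH could slow maturation. That could make our titre lower than the host's best, but enough enzyme has evidently matured to measure.

We should also compare the two ways of making a halo. Urokinase activates plasminogen in the plate, whereas subtilisin digests fibrin directly, so their zones needn't grow at the same rate. Provided our diameters fall within the standards, we have a useful equivalence for these plate conditions, though it doesn't give us enzyme mass.

We could therefore say that L. lactis produces active, apparently correctly processed QK-2 on nisin induction and delivers it to the supernatant, at about 50 urokinase-equivalent units/ml for this tagged construct under these conditions. That makes the host worth pursuing, with yield optimisation as the next step.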